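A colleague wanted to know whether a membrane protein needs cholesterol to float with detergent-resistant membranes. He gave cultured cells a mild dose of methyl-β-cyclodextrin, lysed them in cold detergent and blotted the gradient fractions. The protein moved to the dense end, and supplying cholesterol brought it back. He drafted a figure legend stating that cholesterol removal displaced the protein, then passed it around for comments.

That legend could credit the wrong lipid. Cyclodextrin also takes up phosphatidylcholine and sphingolipids, and under mild conditions their shares can shrink and a protein can stop floating while bulk cholesterol looks normal. Rescue can occur even then, possibly because extra cholesterol restores order to a membrane short of other components. Adding a cholesterol assay alone would leave the question open.

He should repeat the experiment independently at least three times, setting up vehicle, treated, add-back and time-matched recovery dishes beside those destined for gradients. After washing and breaking the cells without detergent, he should remove nuclei and spin for an hour at 100,000 × g. The pellets provide protein and cholesterol values, plus total target and flotillin blots to separate relocation from disappearance.

The essential addition is a chloroform and methanol extraction to measure phosphatidylcholine and sphingolipids in all four conditions. Thin-layer chromatography will do, given standards and densitometry in the linear range, as will mass spectrometry. He should express each class per milligram of protein and take 1 − treated/vehicle as its loss. Percentages alone distort the picture, since one class rises whenever another drops.

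Unchanged cholesterol is no reason to increase the dose automatically. He should still run the gradients and divide buoyant signal by signal across all fractions, for both target and flotillin.

His legend is supported if cholesterol is the only lipid lost and add-back brings both it and flotation to baseline. Until then, it should read "cyclodextrin-sensitive and reversed by cholesterol loading." Rescued cells with excess cholesterol or lingering deficits in other lipids would hint at compensation. Reproducing the shift by reducing cholesterol synthesis would make a stronger case.

Evidence on this is limited and varies among laboratories, with similar doses often removing plenty of cholesterol. He needs to see what happens in his cultures, remembering that whole-membrane pellets can conceal a loss at the plasma membrane.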